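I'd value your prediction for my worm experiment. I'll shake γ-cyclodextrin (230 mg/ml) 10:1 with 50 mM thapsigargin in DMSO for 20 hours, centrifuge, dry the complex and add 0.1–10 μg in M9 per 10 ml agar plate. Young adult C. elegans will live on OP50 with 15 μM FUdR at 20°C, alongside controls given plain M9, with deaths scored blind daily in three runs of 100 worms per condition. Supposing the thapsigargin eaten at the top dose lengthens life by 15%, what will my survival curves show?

Your treated worms receive cyclodextrin as well as thapsigargin, while the controls receive only M9, so the main question is whether the carrier could shift survival by itself. Cyclodextrins can bind sterols, and worms depend on dietary cholesterol, so there is a plausible route.

The amounts make it unlikely, though. Even if the entire 10 µg top dose were γ-cyclodextrin, it would be about 8 nmol, or 0.8 µM across the plate. A standard 10 ml plate contains roughly 130 nmol of cholesterol, so even perfect one-to-one binding would remove only about 6%, and actual binding will be much weaker. Stripping sterols from membranes generally takes millimolar cyclodextrin, around a thousand times your level. Surface application will briefly give a higher concentration on the lawn, but free cyclodextrin is soluble and will diffuse into the agar. As food, 10 µg of carbohydrate is also small beside the bacterial lawn.

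Residual DMSO is a smaller concern still. Even if it made up the whole dose, it would be only about 0.0001% of the plate, far below concentrations that affect lifespan. Neither ingredient is likely to mimic or cancel a 15% effect.

You should see the top-dose curve shifted to the right of the M9 control by about 15%. If your control median is roughly 18 to 20 days, that means about 21 to 23 days, counted from the same starting point. Lower doses will probably fall between the two, with the lowest possibly indistinguishable from the control. Three runs of 100 worms should resolve the top-dose difference comfortably. A matched cyclodextrin-only group would document the carrier's inactivity, but I would expect it to overlap the M9 curve.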